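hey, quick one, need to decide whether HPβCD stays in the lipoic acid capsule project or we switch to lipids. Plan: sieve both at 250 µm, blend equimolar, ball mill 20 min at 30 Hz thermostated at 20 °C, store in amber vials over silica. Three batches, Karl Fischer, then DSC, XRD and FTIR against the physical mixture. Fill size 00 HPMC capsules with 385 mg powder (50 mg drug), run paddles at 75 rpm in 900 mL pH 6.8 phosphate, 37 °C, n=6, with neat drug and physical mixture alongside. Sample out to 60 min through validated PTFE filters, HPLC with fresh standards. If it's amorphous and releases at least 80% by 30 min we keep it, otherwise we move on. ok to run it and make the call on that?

Starting with the arithmetic, 50 mg of lipoic acid plus equimolar HPβCD comes to roughly 385 mg, which should fit a size 00 capsule. Amber vials address light, Karl Fischer tracks moisture, and validated filters cover adsorption. HPMC shells can open slowly, especially gellan-containing ones in potassium buffer, but the neat drug capsules should expose that delay.

Now consider what the mill does besides mixing. Lipoic acid has a strained disulfide ring that can open and polymerize under heat or mechanical stress, and it melts at only about 60 °C. Holding the jar at 20 °C limits bulk warming without eliminating stress at the impacts. Cyclodextrin may protect molecules once they are included, but they start outside it. Polymerized drug could lose its melting peak and diffraction pattern just as complexed drug would, and FTIR is poor at seeing disulfide rearrangement. Poorly soluble polymer would then be filtered out before HPLC. We could read low release as a failure of HPβCD when the process had consumed the drug, or pass a batch with a tenth of its dose lost.

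Then there is the buffer, which also acts as a solubilizer. With a pKa near 4.7, lipoic acid is about 99% ionized at pH 6.8, and we are asking for only 0.056 mg/mL. Neat drug may well clear 80% by 30 minutes unaided. The right comparators are present, but the decision rule ignores them, so a pass need not show any benefit from cyclodextrin.

I would run it with two changes. First, extract each milled batch and assay intact lipoic acid by HPLC against the unmilled blend, without reducing agents, treating a shortfall as a milling problem. Second, require a clear release advantage over neat drug, using the physical mixture to judge whether milling helps; if all three dissolve quickly, the test cannot choose between HPβCD and lipids. Polymerization is a plausible risk rather than a certainty, while I am fairly confident the threshold alone could mislead.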